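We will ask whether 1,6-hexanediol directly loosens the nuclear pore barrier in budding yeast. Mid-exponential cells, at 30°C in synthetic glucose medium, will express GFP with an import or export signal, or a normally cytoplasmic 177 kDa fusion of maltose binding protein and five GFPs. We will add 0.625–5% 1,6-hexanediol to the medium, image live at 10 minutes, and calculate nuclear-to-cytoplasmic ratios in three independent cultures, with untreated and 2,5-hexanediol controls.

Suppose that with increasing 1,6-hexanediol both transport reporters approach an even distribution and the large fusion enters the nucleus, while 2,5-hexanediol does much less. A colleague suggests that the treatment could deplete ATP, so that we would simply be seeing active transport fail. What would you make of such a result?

The telling detail is that the 177 kDa fusion enters the nucleus. It has no transport signal and normally stays in the cytoplasm because it is too large to diffuse through the pores at an appreciable rate. Its exclusion is passive, so it reports on the barrier independently of active transport.

The colleague's suggestion is reasonable for the other two reporters. ATP depletion lowers GTP and runs down the Ran gradient, after which small GFP reporters diffuse towards an even distribution through perfectly normal pores. Had only those been measured, energy failure and a loosened barrier would be hard to distinguish.

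For energy failure to explain the whole result, though, the large fusion would have to be leaking in quickly all the time and being kept out by active export. It carries no export signal, and a protein of that size crosses intact pores far too slowly to accumulate substantially in ten minutes. Stopping transport would leave it in the cytoplasm. Mitosis offers no alternative way in, because budding yeast keeps its nuclear envelope closed. Even if ATP does fall somewhat, an increase in permeability is still required.

The remaining features support an action on the pore itself. Ten minutes leaves little time for altered gene expression or protein turnover, and the response increases with dose. The 2,5 isomer supplies the same osmotic load and similar chemistry but is poorer at disrupting the weak hydrophobic contacts among FG-repeat nucleoporins. Its smaller effect is what one would expect if those contacts were the target.

I would conclude that 1,6-hexanediol loosens the nuclear permeability barrier, most plausibly by acting directly on the FG meshwork. ATP depletion cannot account for the entry of the large fusion, whereas leaky pores account for all three reporters.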